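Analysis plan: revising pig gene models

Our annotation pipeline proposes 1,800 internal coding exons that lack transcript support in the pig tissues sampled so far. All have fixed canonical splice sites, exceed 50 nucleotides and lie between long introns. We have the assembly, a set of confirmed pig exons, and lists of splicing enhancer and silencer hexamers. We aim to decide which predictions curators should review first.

We will compare each prediction's motif coverage with that of its own flanking introns, because exonic density alone confuses real exons with uniformly favorable neighborhoods. For each list, we will compute (De − Di) / max(De, Di), or zero if neither region has matches. De is the fraction of exon positions covered, omitting 3 nucleotides per end. Di pools 100 nucleotides per side, beyond the nearest 20 upstream and 6 downstream. Positive enhancer and negative silencer values earn priority. Since the evidence is human, we will first check separation of confirmed pig exons from pseudo-exons.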